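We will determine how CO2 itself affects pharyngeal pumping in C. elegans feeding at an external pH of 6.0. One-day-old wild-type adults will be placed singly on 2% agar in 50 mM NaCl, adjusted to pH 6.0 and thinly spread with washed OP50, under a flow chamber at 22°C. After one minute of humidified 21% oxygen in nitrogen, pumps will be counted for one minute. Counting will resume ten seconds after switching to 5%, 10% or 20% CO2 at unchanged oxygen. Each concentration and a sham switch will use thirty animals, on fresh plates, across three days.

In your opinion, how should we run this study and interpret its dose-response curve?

I first wonder what holds the surface at pH 6.0. NaCl provides no buffering, agar provides little, and washing the thin OP50 layer removes its medium's buffer. Dissolved CO2 should therefore lower the surface pH to roughly 4.6, 4.4 and 4.3 at 5%, 10% and 20%, with bacteria and agar softening the fall somewhat.

Could the short exposure prevent this? CO2 diffuses roughly 0.2 mm in ten seconds and hydrates fast enough to acidify the worm's surrounding film before counting starts. Worms tolerate acid fairly well, so CO2 may still cause most of any response, but the intended pH would be missed by over a unit, and the sham would not reproduce that.

The gas stream could also dry or mechanically disturb the animals. With equal humidity and flow in every line, the sham covers that adequately.

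As written, I'd read the curve as the response to CO2 plus external acidification. I'd instead make the agar and bacterial suspension with about 50 mM MES at pH 6.0, reducing NaCl to keep osmolarity similar. Even 20% CO2 should then lower pH by only roughly 0.1 to 0.2 units, which I'd confirm with a surface electrode under flow. I'd add CO2-free plates buffered at pH 5.8 and about 4.4 to test acid alone, then plot pumping relative to each animal's baseline against the sham. Dose-dependent suppression on buffered plates, absent at pH 5.8 alone, would be attributable to CO2, including any acidification it causes inside the worm.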